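A hasty reader of test-tube data would expect TEV protease to tolerate methionine just after its cut anywhere. Inside cells, beside a folded domain, that change can nearly abolish cutting, probably because access is already poor.

Likewise, some RNA editors erase methyl marks far from where their guide binds. One carrying only an enzyme's catalytic domain can fail unless the guide covers the mark, possibly because it grips RNA weakly. Both expectations carry hidden assumptions from their original setting.

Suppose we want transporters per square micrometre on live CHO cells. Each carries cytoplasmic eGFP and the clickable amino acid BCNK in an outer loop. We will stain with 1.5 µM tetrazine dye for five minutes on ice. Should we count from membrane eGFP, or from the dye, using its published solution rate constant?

That constant is borrowed too, and borrowed rules make new cases resemble old ones. Buffer stands in for the test tube or the far-reaching editor, and the cell surface is the unfamiliar case. If reaction there is slower, we will overestimate labeling and undercount transporters.

On HEK293T cells, such staining can give a burst of one to two minutes, then a crawl, labeling only about 20% of an exposed site. Laboratories' results are mixed, so check CHO cells. Extra dye, time or warmth adds little, and extra dye can harm cells.

Take the eGFP route. Measure each fluorophore's brightness by fluorescence correlation spectroscopy, reacting the dye with excess BCNK first. Convert membrane signals to molecule numbers, divide the eGFP number by 0.8 for dark molecules, and take dye over eGFP as your labeled fraction.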